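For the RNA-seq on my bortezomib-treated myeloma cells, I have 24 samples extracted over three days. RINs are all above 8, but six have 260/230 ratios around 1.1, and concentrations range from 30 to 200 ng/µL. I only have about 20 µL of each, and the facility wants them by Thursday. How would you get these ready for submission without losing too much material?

I'd most likely submit all 24 without further cleanup. With RINs above 8, a 260/230 of 1.1 usually reflects a little guanidine salt, which rarely troubles library preparation, especially with poly(A) selection. Dilute samples also give lower ratios, and cleanup could cost you 10 to 30% of the RNA.

Email the facility today with the numbers, asking for their minimum amount and volume and whether they'll accept those six. Your weakest sample holds about 600 ng, and many standard mRNA kits work well with 100 to 200 ng.

Meanwhile, look at the existing NanoDrop traces. A peak at 260 nm with 260/280 near 2.0 is reassuring. A shift towards 270 nm suggests phenol if you used TRIzol, and those samples are worth cleaning. Measure 1 µL of each by Qubit RNA assay, since absorbance can overestimate concentration. The broad range kit covers your samples.

Unless the facility specifies otherwise, dilute an aliquot of each to 20 ng/µL in 15 µL of nuclease-free water. That takes 10 µL of your weakest sample and 1.5 µL of your strongest, leaving a reserve of everything. Work on ice in low-bind tubes, do the measuring and aliquoting in one thaw, store at minus 80 °C and send on dry ice. If any fall short, ask about a lower input for the whole set.

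If cleanup is required, use a small-elution column such as Zymo RNA Clean & Concentrator-5, elute in 12 to 15 µL and requantify, trying your most plentiful affected sample first. RNAClean XP beads at 1.8 volumes are a good alternative if the facility runs them routinely. If you haven't DNase treated, ask whether they need it, particularly for ribodepletion, and treat all 24 alike.

Finally, check whether the six cluster by treatment or extraction day. Request one library batch with randomised positions, and include extraction day in your analysis, provided each day contained both treated and control samples.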